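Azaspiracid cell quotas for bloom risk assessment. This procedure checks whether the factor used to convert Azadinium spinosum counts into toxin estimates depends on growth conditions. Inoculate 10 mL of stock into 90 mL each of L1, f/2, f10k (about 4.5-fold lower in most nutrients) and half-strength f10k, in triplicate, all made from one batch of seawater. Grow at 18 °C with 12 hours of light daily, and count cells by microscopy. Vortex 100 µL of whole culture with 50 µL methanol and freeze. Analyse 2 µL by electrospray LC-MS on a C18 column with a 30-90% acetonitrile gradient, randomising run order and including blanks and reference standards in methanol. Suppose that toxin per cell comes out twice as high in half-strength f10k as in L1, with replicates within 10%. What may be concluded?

Calibration against methanol standards assumes that the toxin ionises similarly in samples and clean solvent. Whole seawater culture may not meet that assumption, so absolute quotas could be biased. To create a twofold difference, however, L1 would have to halve the response relative to dilute f10k. Both contain the same roughly 500 mM sea salt, against which the nutrient difference is about 1 mM or less. Only 2 µL is injected, and these polar components elute well before the lipophilic azaspiracids. Suppression should therefore be largely shared, and a twofold differential is implausible.

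Cell quotas are also conventionally measured on harvested cells, whereas this extraction includes dissolved toxin. Azaspiracids are mostly cell-associated in intact cultures, and half of the total would have to be extra dissolved material to explain the result. That is unlikely without substantial lysis, and total toxin per counted cell is relevant to the conversion anyway.

The difference, far beyond the 10% scatter, may be accepted as real. Toxin per cell depends on growth conditions, and a factor derived in L1 would underestimate toxin by half in cultures like those in half-strength f10k. The experiment does not distinguish faster synthesis from accumulation during slower division, but either makes a single fixed factor unreliable.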